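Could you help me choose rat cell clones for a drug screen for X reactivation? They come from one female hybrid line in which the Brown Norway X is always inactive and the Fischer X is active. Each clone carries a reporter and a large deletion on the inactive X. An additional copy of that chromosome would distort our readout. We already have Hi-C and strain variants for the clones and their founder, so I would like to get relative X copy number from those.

You can, provided you count only contacts between different chromosomes. Contacts within the inactive X can make it look more plentiful than it is. Your deletions may strengthen this effect by changing folding, so using the founder as a denominator could still make you reject good clones.

Start with deduplicated pairs whose ends both reach mapping quality 30. Drop every same-chromosome pair, along with pairs connecting the two Xs. Genotype each remaining end independently of its mate.

Next, calculate Brown Norway/Fischer for every chromosome. Pool the counts from autosomes that are not obvious outliers, and divide the X ratio by that pooled ratio. Shortlist clones that sit near 1, within the range of their similarly corrected autosomes. A second inactive X throughout a clone should give roughly 2.

This approach rests on a little mouse work, and the bias could differ in rats or with your protocol. Check your finalists by genomic DNA allele ratios and karyotyping, since a doubled genome also gives 1 and a small abnormal subpopulation might go unnoticed.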